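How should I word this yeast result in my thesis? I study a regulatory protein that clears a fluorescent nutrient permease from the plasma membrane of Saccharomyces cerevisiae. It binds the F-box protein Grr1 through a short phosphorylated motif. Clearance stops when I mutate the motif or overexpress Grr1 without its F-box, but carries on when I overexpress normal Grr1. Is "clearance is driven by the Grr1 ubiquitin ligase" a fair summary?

Results like yours arise whenever something necessary has to bind that motif. The mutation removes its landing place, and truncated Grr1 sits on the same spot. The necessary partner could be Grr1 or an entirely different protein. Normal Grr1 might be harmless simply because it lets go sooner, although that is conjecture. For now, claim only motif dependence and inhibition by the fragment.

Next, delete GRR1 and restore it on a plasmid in a sister strain. In these and the parent, measure membrane fluorescence with no regulator, the normal regulator and the motif mutant. Divide by each strain's no-regulator reading, because deletion alone may change permease levels. Record total permease separately, as removal and degradation can come apart.

You can credit the ligase if deletion erases the normal regulator's advantage over the mutant and the plasmid brings it back. An advantage that persists supports another role for the motif. Merely lowering Grr1 expression could leave enough to work.

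This reasoning comes from β-TrCP and one viral protein, where reports disagree, so verify it in your strains.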